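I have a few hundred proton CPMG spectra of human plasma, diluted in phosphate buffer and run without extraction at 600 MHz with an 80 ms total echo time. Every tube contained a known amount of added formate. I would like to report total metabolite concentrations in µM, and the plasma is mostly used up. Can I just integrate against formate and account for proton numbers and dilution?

**Best answer:** That gives only the visible concentration. CPMG suppresses signal from metabolites that bind protein, so many read up to 30% low, and lysine up to half. Fortunately, binding in fast exchange also widens the surviving peak, so your existing spectra tell you how much is missing.

In each spectrum, fit the full width at half maximum, in Hz, of formate and of one resolved line per metabolite. Do likewise for protein-free standards, which you can run now with matching buffer, temperature and apodization. Formate does not bind, so its extra width reflects shimming:

`B = (metabolite sample width − standard width) − (formate sample width − standard width)`

`Total = Visible × (0.567 × B + 0.9984)`

Thus 200 µM with B = 0.40 Hz becomes 245 µM. Do this for each metabolite in each sample, without a further T₂ correction, which would count the loss twice.

The coefficients come from one spectrometer at your settings, so check them against certified reference plasma. Slowly exchanging metabolites and vanished peaks, often including tryptophan, cannot be recovered.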